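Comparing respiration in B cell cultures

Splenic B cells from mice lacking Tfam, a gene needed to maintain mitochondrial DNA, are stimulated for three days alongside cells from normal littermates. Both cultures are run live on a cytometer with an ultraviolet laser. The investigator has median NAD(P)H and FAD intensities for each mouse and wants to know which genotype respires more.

Lasting respiratory defects can lower NAD(P)H, although acute inhibition raises it. Activated mutant B cells can remain near resting NAD(P)H levels, so FAD/(NAD(P)H+FAD) exceeds control values despite weaker respiration.

Therefore, measure both genotypes resting and activated, after 45–60 minutes with or without glucose. Record both channels, add about 10 µM oligomycin, and reread until stable. Respiring cells gain NAD(P)H, whereas a high ratio with little response suggests impairment. Findings differ between laboratories, so confirm the direction in your cultures by measuring oxygen consumption.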